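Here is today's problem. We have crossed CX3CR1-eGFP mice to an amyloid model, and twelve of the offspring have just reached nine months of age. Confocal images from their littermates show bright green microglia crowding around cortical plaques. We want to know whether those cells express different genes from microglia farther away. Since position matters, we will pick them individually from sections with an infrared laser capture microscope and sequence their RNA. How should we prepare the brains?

Most of you would freeze them fresh, and you would probably struggle to find your cells, because soluble eGFP is usually faint after that treatment. You would then reach for paraformaldehyde, and even moderate fixation would cost you RNA yield and quality. What you should do is give the unfixed brain sucrose before freezing it. Bright cells then stay identifiable through ethanol and xylene, and an RNA integrity number above 8 is achievable. Perhaps sucrose limits freezing damage and leakage, but that is unproven.

Perfuse with 20 ml of phosphate-buffered saline, or PBS, then 20 ml of 20% sucrose in PBS. Refrigerate the brain overnight in 30% sucrose in PBS. Freeze it in isopentane at −40 °C, and hold it at −80 °C for one day to six months. Cut 8-µm sections onto glass at −25 °C. These keep for two days at most at −80 °C.

Take slides directly into 70% ethanol for a minute. For our plaques, add a minute in 0.165% thiazine red in 75% ethanol and three 15-second rinses in 75% ethanol. Next come 95%, 100% and 100% ethanol, a minute apiece, two five-minute xylene baths, and at least an hour under vacuum.

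You now have three hours to capture, with humidity controlled. Work at 20× with a spot near 7.5 µm, tuning power and pulses for each slide. Lyse the cells and freeze the lysate after every session. Pool about 400 cells per sample, extract on columns, and make ultra-low-input poly(A) libraries.

Against whole tissue, after housekeeping normalization, expect roughly tenfold more microglial markers, depleted neuronal, astrocyte and oligodendrocyte markers, and little immediate early gene expression. Check macrophage and monocyte markers too. Neighbouring processes come along, so verify key genes by in situ hybridization.

This evidence comes from one laboratory. Start with a pilot slide, look for cells once it is fully dry, and measure RNA integrity in the leftover tissue.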